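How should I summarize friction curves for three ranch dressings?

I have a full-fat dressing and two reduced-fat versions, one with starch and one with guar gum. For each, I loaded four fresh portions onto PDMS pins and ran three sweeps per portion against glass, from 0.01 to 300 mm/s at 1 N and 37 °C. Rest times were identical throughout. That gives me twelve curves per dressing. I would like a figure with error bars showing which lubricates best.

A quick average of all twelve curves could understate the differences between dressings, and its error bars would mix replicate scatter with real change. Each portion is being sheared and warmed as you measure. Thickened reduced-fat products can lose proportionally more friction along the way, so deleting sweep 1 as running-in can make them look almost as good as full-fat.

You have four replicates of each of three states. For sweep k at speed v, calculate

mean μ_k(v) = [μ_1k(v) + μ_2k(v) + μ_3k(v) + μ_4k(v)]/4,

where the first index identifies the loading. Take the standard deviation of those same four values.

Draw one panel per sweep, with all dressings against log speed. The first shows nearly intact dressing, and the others show increasingly worked material. Include the slowest speeds, where differences around the boundary friction peak can be large.

Check whether high initial friction returns when you reload the same cleaned pins. If it does, permanent wear cannot explain the fall. For conclusions about the recipes themselves, use independently made batches.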